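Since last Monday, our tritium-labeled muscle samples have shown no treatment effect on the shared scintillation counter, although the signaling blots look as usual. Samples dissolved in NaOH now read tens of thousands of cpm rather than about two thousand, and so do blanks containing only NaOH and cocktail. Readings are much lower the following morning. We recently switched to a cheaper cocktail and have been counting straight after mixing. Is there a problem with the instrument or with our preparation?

It is almost certainly the preparation. Alkali reacting with cocktail causes chemiluminescence, which falls in the tritium window, appears in blanks and fades overnight. That background would swamp your 2,000 cpm signal.

1. Count the counter's sealed background and tritium standards, cocktail alone, and NaOH with each cocktail. Normal standards clear the instrument, and high counts only with NaOH confirm the chemistry.
2. Neutralize future digests before adding cocktail. For 100 µL of 1 M NaOH, about 10 µL of glacial acetic acid is enough. Treat blanks identically, and take protein assay aliquots beforehand.
3. Leave vials in the dark overnight and count once blanks return to background, usually a few tens of cpm. Use luminescence correction if available.
4. Check that the mixture stays clear and in one phase, since cloudiness or separation makes counting unreliable. If it does not, use more cocktail per sample.

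If trouble persists, return to the old cocktail or use one designed for alkaline samples, such as Hionic-Fluor.

Keep the vials you have counted since Monday, because the tritium is still there and the experiments are probably recoverable. Recount after a few days in the dark, acidifying any that remain high along with their blanks. Compare quench-corrected dpm, since efficiency differs between cocktails, and avoid subtracting the early blanks because they were changing during the run.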